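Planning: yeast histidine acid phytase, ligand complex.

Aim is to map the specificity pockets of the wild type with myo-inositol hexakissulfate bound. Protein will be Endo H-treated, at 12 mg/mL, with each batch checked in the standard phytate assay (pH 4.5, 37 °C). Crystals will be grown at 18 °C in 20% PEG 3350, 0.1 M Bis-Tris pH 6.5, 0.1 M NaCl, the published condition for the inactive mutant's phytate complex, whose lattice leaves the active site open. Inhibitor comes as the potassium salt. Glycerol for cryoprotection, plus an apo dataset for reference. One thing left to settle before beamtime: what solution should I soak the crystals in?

The easy option is mother liquor plus inhibitor, so I should work out whether anything in that drop would keep the site empty. Access looks fine, since this lattice leaves the cleft open and Endo H only trims the glycans. Turnover shouldn't trouble me either, because the sulfate analogue resists hydrolysis, which is why I can use wild type.

The inhibitor brings six potassium ions per molecule. At 5 mM that adds 30 mM potassium, modest beside the existing 100 mM NaCl and unlikely to defeat a large excess of ligand. Glycerol can settle in polar pockets, but should compete poorly with a hexaanion. The cryoprotectant would mainly do harm by rinsing ligand away, and making it the soak itself removes that possibility.

Bis-Tris is harder to dismiss. It gives me crystals, but also holds the enzyme two pH units above where I check its activity. At 6.5 the catalytic aspartate and neighbouring carboxylates will be more fully ionised, and the histidines less protonated, making the pocket less welcoming to sulfates that stay charged at either pH. The published complex offers limited reassurance, since it used a different ligand and a mutation that may have changed the charge in that very site. Every batch could pass at 4.5 and still give me weak density at 6.5, or a pose that misrepresents the working pockets. High ligand concentration might rescue occupancy, but wouldn't assure the right pose.

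I'll therefore grow as planned and soak in 0.1 M sodium acetate pH 4.5, 22% PEG 3350, 0.1 M NaCl, 20% glycerol and 5 mM inhibitor, adjusted after mixing. Acetate replaces Bis-Tris because the latter barely buffers there. Acidification could crack the crystals, so I'll move them through intermediate pH and glycerol steps, trying spare ones before beamtime. The apo reference gets the same solution without inhibitor. Failure at 6.5 is only a risk, but I think 4.5 is clearly the better bet for an interpretable complex.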